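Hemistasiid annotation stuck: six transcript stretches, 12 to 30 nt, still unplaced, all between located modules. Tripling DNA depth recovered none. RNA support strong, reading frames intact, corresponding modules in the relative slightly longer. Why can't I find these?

They're most likely edited ends of modules you've already located. Dense A-to-I and C-to-U editing stops alignments early, which would explain your shorter modules and why more depth didn't help.

For each stretch, extend both neighbours into their genomic flanks without gaps, allowing genomic A opposite cDNA G and genomic C opposite cDNA T. If it fits, enlarge the module and record the edits. Very short extensions can match by chance, so look for precursor reads linking module, stretch and unprocessed flank.

Diplonemids also append uridines to module ends before trans-splicing. If leftover stretches are nearly all T, annotate them as U-appendages, confirming that raw DNA reads lack them at the upstream module's end.

Otherwise, suspect tiny modules, which default searches miss. Search raw reads using blastn-short with word size 7, masking off and an E-value of 1,000. Repeat with A/G and C/T each collapsed, restricting this to mitochondrial cassettes to limit chance hits.

Leave any holdouts unassigned. Circular RT-PCR on the upstream module can reveal what is added before joining.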